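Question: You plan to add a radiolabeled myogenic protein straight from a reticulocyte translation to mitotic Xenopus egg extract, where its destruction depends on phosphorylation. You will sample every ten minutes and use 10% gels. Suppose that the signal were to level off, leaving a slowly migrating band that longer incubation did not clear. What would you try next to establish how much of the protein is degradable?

Model answer: The plan treats the product of a reactive preparation as unaltered starting material. Reactive mixtures often modify groups besides their target, and the product can still look serviceable. A maleimide dye meant for cysteine, for example, labels amines during long incubations, yet gives a probe that responds in binding assays.

Reticulocyte lysate contains kinases, so the protein may enter the extract partly phosphorylated. In the one muscle factor for which there is evidence, intermediate phosphorylation invites destruction and hyperphosphorylation prevents it. An early start carries more molecules into the protected state. The slow band could therefore be mistaken for an inherently stable pool.

I would split a fresh translation and incubate one part with alkaline phosphatase on agarose beads for 30 minutes at 37°C, titrating the beads until only the fastest band remained. I would put both parts through desalting spin columns, so that no phosphatase reached the extract. Then I would add matched amounts to the same extract and follow the sum of all bands. If the lysate is responsible, the treated protein should reach the top band later and leave a smaller residue.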